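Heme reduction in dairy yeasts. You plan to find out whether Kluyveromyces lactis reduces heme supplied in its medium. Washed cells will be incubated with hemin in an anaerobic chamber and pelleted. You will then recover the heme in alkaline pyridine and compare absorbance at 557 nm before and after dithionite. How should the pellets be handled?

The usual reagent contains 40% pyridine, which on yeast pellets can make the ferrous signal climb, exaggerating reduction. Whether K. lactis behaves this way needs checking. Repeatedly scan 10%, 20% and 40% extracts of matched pellets beside cell-free hemin at matching final pyridine. If only extracts climb, adopt the lowest stable concentration that recovers enough heme. As your first choice, or if you cannot check, extract anaerobically with 10% pyridine in 0.2 M NaOH for 1–2 minutes, spin out the cells, and bring the supernatant to 20% pyridine for reading.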